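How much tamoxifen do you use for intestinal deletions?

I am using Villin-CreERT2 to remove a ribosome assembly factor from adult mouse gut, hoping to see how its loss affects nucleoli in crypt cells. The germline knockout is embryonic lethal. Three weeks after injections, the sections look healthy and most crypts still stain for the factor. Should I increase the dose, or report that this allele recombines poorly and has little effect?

Best answer: Reporting poor recombination and a mild effect could be wrong on both counts. An efficient deletion can remove an essential protein within days and kill the affected cells. Crypt cells that escaped deletion then repopulate the lining, leaving healthy, positive tissue at three weeks.

Change the collection date before changing the dose. Take gut at 0, 2, 4, 6 and 8 days after the last injection, with tamoxifen-treated controls, and monitor the mice closely for weight loss. Count crypts per millimeter and cells per crypt, stain for the factor, and use TUNEL to locate death. Multiply crypt cells per millimeter by their negative fraction to estimate how much usable material each day offers.

Study nucleoli on the earliest day that combines mostly negative cells with nearly normal counts, checking the staining in every animal. Early protein loss followed by crypt loss and returning staining points to selection. Uniformly positive, intact crypts throughout would justify checking recombination and dosing.

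I cannot predict the best day for your factor. Gut renews quickly, so sample during dosing if day 0 already shows damage.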